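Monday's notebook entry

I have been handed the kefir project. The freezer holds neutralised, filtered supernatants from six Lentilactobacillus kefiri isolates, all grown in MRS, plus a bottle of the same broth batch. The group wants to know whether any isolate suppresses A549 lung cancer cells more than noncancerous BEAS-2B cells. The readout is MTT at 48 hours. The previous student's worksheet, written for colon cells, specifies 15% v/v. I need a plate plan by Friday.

That dose also means 15% spent broth, and tolerance in colon cells tells me little about these lines. MRS with nothing grown in it can halve BEAS-2B's MTT reading at roughly 3% after one day. A tolerant line such as H69 needs about tenfold more. I cannot assume where A549 falls, and 48 hours will probably lower the limits. Unequal broth tolerance could hide selectivity or create it, even at neutral pH. Adding a 15% control would leave me dividing by almost nothing.

First, I will titrate pH-matched broth on both lines at our actual density, serum level and exposure. Combining 80 µL with 1,920 µL of medium gives 4%, and six successive transfers of 1 mL into 1 mL take me to 0.0625%. I need those bottom doses because BEAS-2B may only stay healthy well below 1%. If A549 copes, I will extend its range towards 40%. My remembered figures have little replication behind them, so this pilot decides.

Next, I will convert absorbances with 100 × (treated − blank)/(untreated − blank). The highest broth concentration leaving around 90% becomes that line's limit. Anything at 70% or lower is cytotoxic.

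Then I will dilute the six supernatants identically. Within each limit, supernatant viability divided by matching broth viability estimates what the isolate adds. I will also draw both curves relative to untreated cells, since an isolate that tracks the broth has shown no toxicity of its own.

Finally, I will judge selectivity only at doses within both limits. The old 15% can stay as a reference, but it will not rank anything.

If we need stronger exposure, I can dilute a 10 kDa retentate in cell medium and retest. That would cover only large molecules and vesicles. The small metabolites would pass into the filtrate, which I should expect to retain the broth's toxicity.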